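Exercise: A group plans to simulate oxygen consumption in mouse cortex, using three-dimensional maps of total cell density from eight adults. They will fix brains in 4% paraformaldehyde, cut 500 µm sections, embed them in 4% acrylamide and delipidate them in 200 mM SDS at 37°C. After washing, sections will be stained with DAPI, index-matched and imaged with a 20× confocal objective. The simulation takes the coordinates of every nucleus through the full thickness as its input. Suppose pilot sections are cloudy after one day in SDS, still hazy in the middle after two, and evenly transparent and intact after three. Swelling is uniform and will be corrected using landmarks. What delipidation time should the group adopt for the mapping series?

Your simulation needs the position of every nucleus through 500 µm, so the treatment has to leave the middle of the section as countable as its surfaces. After one day the sections are cloudy, and after two the middle is still hazy. Scattering there would dim nuclei and merge close neighbours, creating an apparent dip in cell density that the model would read as lower oxygen demand. Three days is the first time tested that removes the haze.

The question is whether that third day costs you anything. Clearing by eye can mislead when the target is a protein or lipid that detergent strips away while the tissue becomes transparent. Your target, though, is genomic DNA, which is enormously long and trapped among fixed proteins and gel. I would expect it to stay put at 37°C, and because DAPI is added afterwards, there is no label to bleach or wash out during clearing. Losing some membrane or antigen does not matter for a total cell count.

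Distortion would matter, since oxygen gradients depend on distances. However, the sections remain intact, and uniform swelling is just what landmark correction handles well, provided it includes thickness. Leftover SDS could interfere with staining, but you already wash it out, and DAPI is small enough to reach the centre with an adequate incubation. Neither concern argues for stopping early. A fourth day, meanwhile, has no visible haze left to remove and could soften the sections.

I would adopt three days for all eight brains, keeping temperature and solution volume as in the pilot. Before running the series, image one pilot section through its full swollen thickness and confirm that nuclei within a single cortical layer remain separable and similarly dense at the top, middle and bottom. I am confident in this choice, and that one stack would show whether transparency to the eye translates into complete counts.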